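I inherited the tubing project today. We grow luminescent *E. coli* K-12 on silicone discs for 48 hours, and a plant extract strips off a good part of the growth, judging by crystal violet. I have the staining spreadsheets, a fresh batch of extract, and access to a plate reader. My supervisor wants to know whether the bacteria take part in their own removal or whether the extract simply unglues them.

I need cells that stay attached while switched off, and that can be switched on again. Sodium azide should allow this, but I cannot borrow the 0.05% from our antibody buffers. Established biofilms can go on responding at that level, and I would then credit the extract with working on inactive cells.

For *Salmonella* in dilute broth, the working figure is roughly 6% (w/v) for 2 hours. It is thinly supported, and my species, surface and film age all differ, so finding the dose deserves most of my effort.

First, I will dissolve azide in my assay medium, using 0.60 g made up to 10 mL for 6%. That much could kill someone, so I will weigh it in the hood and collect the waste separately.

Second, I will cover colonized discs with concentrations from 0.5% to 10%, keep some azide-free, and log their light every quarter hour overnight. I want the smallest dose and briefest pretreatment that reach background and stay there for the whole assay.

Third, I will pretreat new discs and divide them among extract plus azide, vehicle plus azide, extract after washout, and vehicle after washout. The first two need full-strength azide throughout, or the cells may wake up. Spare discs in the reader will show whether they stay dark with extract present.

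Fourth, at 2 and 4 hours I will rinse and stain, making sure that no azide meets acid. After subtracting bare-disc blanks, percent remaining is 100 × extract absorbance / matched vehicle absorbance.

Finally, I will check against untreated discs that azide alone removes nothing. I will also include viable counts and equimolar sodium chloride, 5.4% for 6% azide, because this is a lot of salt.

Removal that pauses in azide and comes back afterward would implicate the cells. Removal from dark discs would suggest ungluing. With no removal in either arm, I must recheck viability and try the extract on unexposed discs.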